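A rodent's third molar can be too large and too small at once. Against a developmental prediction from the first two molars, it can run over by length and under by area, because area also includes width. Remeasuring length would never expose this. Repetition cannot reveal how much a result depends on something that every repeat holds fixed.

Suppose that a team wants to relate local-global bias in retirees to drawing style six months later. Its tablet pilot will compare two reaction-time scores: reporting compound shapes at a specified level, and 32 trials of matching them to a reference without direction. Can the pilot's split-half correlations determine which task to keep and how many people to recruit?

Where the anatomist fixes the measure, this team fixes the day, so it is the day that needs changing. Otherwise a fleeting bias could pass for a durable one, and the team would recruit too few people.

In younger adults, the split-half winner can be the retest loser. Directed scores retest around 0.3-0.4 despite good internal agreement, probably because temporary states colour a whole session. Matching scores, even timed ones, can tentatively reach 0.7. Their split-half from so few trials is too imprecise to impose a limit, corrected or not.

Whether retirees follow suit needs checking. Pilot both tasks twice, ideally six months apart, bootstrap participants, and base the task choice and recruitment on the retest intervals.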